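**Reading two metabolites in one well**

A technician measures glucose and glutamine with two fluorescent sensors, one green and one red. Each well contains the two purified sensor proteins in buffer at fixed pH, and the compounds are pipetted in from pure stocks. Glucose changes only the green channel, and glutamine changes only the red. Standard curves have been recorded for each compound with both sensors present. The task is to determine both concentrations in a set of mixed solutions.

Separate standard curves can mislead when living cells must convert precursors into the molecules being sensed. A second substrate can then alter uptake, enzyme regulation or physiology, amplifying a response that it cannot trigger alone. Quinate does this to the benzoate-driven muconate signal of *Corynebacterium glutamicum* ΔcatB, and the effect depends on the metabolic enzyme QsuB.

These wells, however, hold purified proteins that bind their ligands directly. Nothing is transported, converted or expressed, so that kind of interaction has no way to arise. The technician should use the individual curves in the ordinary way.

Subtract the buffer blank from each channel, treating standards and samples alike. Read glucose from the green curve and glutamine from the red. For a sensor with one binding site and ligand in large excess, the concentration is c = K_d × (F − F_0)/(F_sat − F), where K_d is the fitted dissociation constant, F_0 the ligand-free signal and F_sat the saturated signal. Dilute and reread samples near saturation, multiply by the dilution factor, and report the mean and spread of replicate wells.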